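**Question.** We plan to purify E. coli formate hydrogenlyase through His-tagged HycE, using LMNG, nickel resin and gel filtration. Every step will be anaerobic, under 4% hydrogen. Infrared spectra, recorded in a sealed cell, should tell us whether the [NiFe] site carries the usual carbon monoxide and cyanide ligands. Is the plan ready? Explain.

**Model answer.** Oxygen damage is the obvious worry, but the sample never meets air.

The plan does put a many-part assembly through separations, which can remove weakly attached members and make them appear naturally absent. Indeed, this complex loses almost all its formate dehydrogenase, FdhF, when purified under hydrogen, so a study of FdhF contacts would need purification in air.

Such a loss misleads only if the answer depends on the missing piece. These ligands are bound to iron inside HycE, the very subunit being captured, and FdhF's departure cannot change their identity. The anaerobic preparation keeps hydrogenase activity high, whereas air would damage the site under examination. The plan is ready. Purify in the chamber, seal the infrared cell there, and record the spectra.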